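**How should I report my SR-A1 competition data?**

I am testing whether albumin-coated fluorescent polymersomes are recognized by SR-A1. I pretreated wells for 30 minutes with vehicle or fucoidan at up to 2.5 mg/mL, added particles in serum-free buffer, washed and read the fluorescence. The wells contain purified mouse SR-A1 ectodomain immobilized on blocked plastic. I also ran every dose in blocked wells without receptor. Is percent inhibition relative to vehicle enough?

The detail that matters is that your receptor is a purified protein on plastic. With living RAW 264.7 macrophages in serum-free medium, saturating fucoidan can drive up uptake of uncoated polymersomes, so coated results must be judged against that increase. Your wells have no cells and therefore no uptake to stimulate. Ordinary percent inhibition is appropriate.

Start by checking that your readings lie within the detector's linear range. Vehicle wells with receptor should also be clearly brighter than those without it. Otherwise, you have too little specific binding to analyze.

Next, average the technical replicates and subtract the no-receptor signal at each fucoidan concentration from the corresponding receptor signal. This removes background fluorescence and particles sticking to the blocked plastic. Call the difference B.

For every dose, calculate percent inhibition = 100 × (1 − B with fucoidan / B with vehicle). Use the vehicle value from the same plate.

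Plot inhibition against log concentration. If the data define both plateaus, fit a four-parameter logistic curve and report the maximum inhibition and IC50. If they do not, extend the dilution series or report the individual doses. Give concentrations by mass, since fucoidan varies in molecular weight, and state the particle concentration and receptor loading because both can affect IC50.

Repeat on independently prepared plates and show the variation among them. Receptor-dependent binding that declines with dose means that fucoidan inhibits the particles' binding to SR-A1. A flat curve means that it does not inhibit under these conditions, provided the same fucoidan displaces a known ligand such as acetylated LDL.

You can take that curve at face value without an enhancement adjustment. Just word your conclusion in terms of binding, because this assay does not establish how a macrophage internalizes the particles.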